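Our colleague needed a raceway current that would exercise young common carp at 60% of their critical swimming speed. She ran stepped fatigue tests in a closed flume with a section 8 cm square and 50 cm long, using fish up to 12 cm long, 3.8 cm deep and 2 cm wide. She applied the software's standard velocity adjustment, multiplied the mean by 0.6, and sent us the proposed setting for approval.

The setting should wait, because the speed underlying it is probably too low. Her largest carp has a cross-section of π × 3.8 × 2/4, about 6 cm², and blocks 9% of the flume. Although convention allows 10%, such a fit can depress critical speed by a fifth or more. Water accelerates unevenly around the body, and fish rely on quicker beats and bursts even when their tails have clearance.

The standard adjustment, 1 + 0.4(length/thickness)b^1.5 for blocked fraction b, adds only about 7% here, leaving most of the likely deficit. In a spacious raceway, her fish could be working at about half their capacity instead of 60%.

She should remeasure near 2% blockage. The required side is √(6/0.02), rounded up to 18 cm, and the present length already provides the necessary four body lengths. If pumping capacity forbids this, 11 cm just meets a precautionary 5% ceiling.

That ceiling is untested, and the guidance comes from another carp species. She should check any compact section against a roomy one, using size-matched fish, separate calibrations and identical steps and fatigue criteria. Then she can take 60% of the new mean.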